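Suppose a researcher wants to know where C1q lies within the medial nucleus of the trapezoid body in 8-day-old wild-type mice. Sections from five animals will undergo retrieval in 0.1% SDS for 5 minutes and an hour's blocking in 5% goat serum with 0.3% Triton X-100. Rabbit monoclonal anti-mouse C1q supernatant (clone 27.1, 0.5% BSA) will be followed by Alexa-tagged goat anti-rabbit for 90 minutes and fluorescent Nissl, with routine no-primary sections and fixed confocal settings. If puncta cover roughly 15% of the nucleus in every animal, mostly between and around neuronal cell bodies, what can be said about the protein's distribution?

Let's look at what separates our stained sections from the no-primary ones. They receive both the antibody and its supernatant, so a clean control excludes autofluorescence and secondary binding, but not off-target binding by the primary. Could that explain the pattern? It would have to generate most of the puncta. With a monoclonal against mouse C1q, serum blocking and an extracellular-looking pattern that suits a secreted protein in developing brain, that is unlikely. The rabbit primary also avoids detection of endogenous mouse IgG. Knockout tissue would be the definitive check, but we have no particular reason to distrust the stain.

Next, C1q circulates in plasma, so residual blood could contribute. Vessels occupy only a few percent of the tissue, roughly speaking, and would give tubular profiles. They could hardly account for widespread puncta covering 15%.

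Finally, fixed confocal settings make animals comparable, but they don't cancel optical blur or the choice of threshold. Those affect the percentage considerably more than the location.

Provided the no-primary sections are dark, we can say that C1q immunoreactivity is consistently present in the nucleus at postnatal day 8, as puncta mainly in the neuropil and around neuronal somata, covering about 15% of the area under these imaging conditions. That is compatible with association with developing calyces of Held or glial processes. Assigning it to either would need synaptic and microglial markers, and the pattern alone does not establish its cellular source or a role in pruning.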